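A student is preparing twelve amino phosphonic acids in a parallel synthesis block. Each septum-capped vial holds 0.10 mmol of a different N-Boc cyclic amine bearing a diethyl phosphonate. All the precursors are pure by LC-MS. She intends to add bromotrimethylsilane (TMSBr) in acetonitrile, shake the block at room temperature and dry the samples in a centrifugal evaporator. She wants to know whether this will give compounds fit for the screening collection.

**1. What could go wrong in these vials, even without heat or base?**

Each diester releases two equivalents of ethyl bromide, which can alkylate the amine once its Boc group is gone. Anhydrous silyl-mediated deprotection need not produce enough acid to keep the nitrogen protonated, so omitting base is not dependable. Evaporation cannot reverse alkylation, and simple desalting is unlikely to remove the impurity.

**2. How should she run the block?**

She should include both 3-mercaptopropyl silica and triethylamine from the start. The base presumably helps the thiol capture ethyl bromide on the solid, whereas base alone could worsen alkylation.

Each vial needs 0.30–0.40 mmol of thiol, or 250–333 mg of dry silica loaded at 1.2 mmol/g, and 0.30–0.40 mmol of triethylamine. She should make a mobile slurry in dry acetonitrile under nitrogen, add about 0.80 mmol of TMSBr dropwise at 0 °C, and agitate at room temperature. Allowing 12–48 hours, she follows quenched aliquots by LC-MS until both esters and Boc are gone, adding TMSBr if cleavage stalls.

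She then filters, rinses with acetonitrile, evaporates and stirs each residue in aqueous methanol for an hour. Washing the silica with aqueous methanol recovers retained product. Ion exchange or reversed-phase chromatography removes triethylammonium salts, and she can form hydrochlorides if solubility requires it.

**3. How will she know that it worked?**

She should record proton spectra after desalting, because triethylammonium mimics an N-ethyl group. A species 28 mass units above the target could be N-ethyl amine, with methylene protons near 3.2 ppm, or monoethyl ester, near 3.9 ppm. Persistent alkylation calls for more thiol and less time. Support comes from one compound family and does not prove both additives essential, so she should test these starting amounts in one vial first.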